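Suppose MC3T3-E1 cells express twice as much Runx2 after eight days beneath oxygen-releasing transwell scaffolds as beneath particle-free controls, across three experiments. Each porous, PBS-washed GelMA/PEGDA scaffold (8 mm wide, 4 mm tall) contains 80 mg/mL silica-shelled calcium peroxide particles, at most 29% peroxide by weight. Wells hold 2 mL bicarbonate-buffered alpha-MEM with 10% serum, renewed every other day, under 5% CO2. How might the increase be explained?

Calcium peroxide reacts with water to give calcium hydroxide and oxygen, partly by way of hydrogen peroxide. The silica shell and hydrogel slow the reaction, and the transwell lets dissolved products reach the cells without contact.

Could the hydroxide keep the medium alkaline enough to explain the result? Ignoring pores, each scaffold occupies about 0.2 mL and holds at most 4.6 mg of peroxide, or roughly 65 µmol. Spread over four batches of medium, that gives about 32 µmol of hydroxide per batch. The incubator continually supplies CO2, which converts this to bicarbonate, adding to the roughly 50 µmol already present. The resulting rise would be about 0.2 pH units on these generous assumptions. Porosity, washing, calcium carbonate precipitation and the cells' own acid all reduce it, and any early burst leaves with the first medium change. Persistent alkalinity is therefore an unlikely explanation for the doubling.

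The same loading can yield up to roughly 30 µmol of oxygen, compared with about 0.4 µmol dissolved in a well, so even gradual release can be a meaningful supply. A dense monolayer under still medium draws down its local oxygen, and replenishing it can support respiration and osteoblast differentiation.

The reasonable reading is that the particles promote early osteogenic differentiation through what they release. Improved oxygen supply is a plausible mechanism, although this comparison measures the whole particle's effect, including any contribution from its calcium and silica.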